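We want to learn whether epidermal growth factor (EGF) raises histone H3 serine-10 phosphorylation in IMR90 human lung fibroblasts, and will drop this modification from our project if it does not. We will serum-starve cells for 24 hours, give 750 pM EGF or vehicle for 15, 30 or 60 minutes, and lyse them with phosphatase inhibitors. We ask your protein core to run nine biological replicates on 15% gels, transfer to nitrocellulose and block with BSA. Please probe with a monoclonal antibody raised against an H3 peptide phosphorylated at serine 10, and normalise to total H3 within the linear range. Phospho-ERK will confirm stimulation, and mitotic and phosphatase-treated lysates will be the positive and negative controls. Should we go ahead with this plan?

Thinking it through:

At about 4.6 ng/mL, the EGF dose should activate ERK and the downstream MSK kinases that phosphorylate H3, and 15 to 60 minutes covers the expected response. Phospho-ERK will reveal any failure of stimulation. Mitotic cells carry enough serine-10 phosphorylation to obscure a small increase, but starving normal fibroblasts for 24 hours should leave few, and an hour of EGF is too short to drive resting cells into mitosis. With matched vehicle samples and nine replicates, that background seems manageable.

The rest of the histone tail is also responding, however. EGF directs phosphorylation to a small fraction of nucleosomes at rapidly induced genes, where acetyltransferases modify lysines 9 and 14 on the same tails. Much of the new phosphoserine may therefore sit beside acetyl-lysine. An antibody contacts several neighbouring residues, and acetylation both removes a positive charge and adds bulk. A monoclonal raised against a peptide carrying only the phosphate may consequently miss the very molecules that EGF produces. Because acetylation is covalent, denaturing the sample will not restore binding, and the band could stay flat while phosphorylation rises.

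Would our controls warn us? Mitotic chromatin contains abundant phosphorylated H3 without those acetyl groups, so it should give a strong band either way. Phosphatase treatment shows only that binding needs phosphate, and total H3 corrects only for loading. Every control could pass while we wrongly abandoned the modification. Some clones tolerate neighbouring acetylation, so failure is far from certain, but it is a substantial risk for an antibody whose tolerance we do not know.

Since a negative result is final, we also need to account for tails whose lysine 9 is methylated instead. They are plentiful, and the methyl groups sit just one residue from our target. Might EGF phosphorylate those?

We could not predict the answer, particularly as this methylation is usually associated with silent chromatin. It took an experiment to find that the bulk increase in starved fibroblasts can occur as H3K9me2S10ph, a doubly modified form that many conventional antibodies cannot bind. The basis for this is slender, and other laboratories only partly agree, so we should test it rather than assume it.

We should run the planned time course with both the monoclonal and an antibody specific for that dual mark. A preliminary peptide dot blot should compare serine-10 phosphate alone, with dimethyl-lysine 9 and with neighbouring acetylation, alongside unphosphorylated counterparts. We cannot be sure which signal will move, but we can be fairly sure that the original blot alone is too weak a basis for abandoning the modification.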